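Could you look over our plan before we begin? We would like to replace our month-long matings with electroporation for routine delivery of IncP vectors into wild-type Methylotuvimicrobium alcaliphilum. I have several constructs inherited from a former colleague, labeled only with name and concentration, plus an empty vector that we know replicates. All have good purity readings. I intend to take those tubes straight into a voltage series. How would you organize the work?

I would remake the DNA before running that series. Your labels do not say which E. coli produced it, and purity readings reveal nothing about methylation. In this organism, plasmid from a host without Dcm, or without both Dam and Dcm, can leave you with empty plates that teach you nothing about voltage.

First, transform every construct and the empty vector into TOP10 or DH10B, which have both methylases. Purify fresh plasmid and write the host on each tube. Stay away from INV110 and JM110, despite the common advice to use unmethylated DNA for difficult recipients. Skip BL21 as well, since it naturally lacks Dcm.

Second, run a pilot with one construct, the freshly prepared empty vector and cells given no DNA. Success with only the empty vector points to the construct or its preparation.

Third, use a single DNA stock to explore voltage, wash buffer and recovery time. Take overnight without antibiotic as a provisional recovery period, and bracket it on both sides.

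Fourth, perform the comparisons about three times. Score them as colonies / (micrograms of DNA × fraction plated), and use PCR to establish that the colonies carry your vector. Get these figures in your own wild type, because laboratory-adapted derivatives may behave differently.

Fifth, if even the empty vector remains hard to establish, consider a strain cured of the native plasmid. That plasmid seems to compete with IncP vectors, so returning to matings would not necessarily help. Removing it can raise conjugation yields something like a hundredfold. You would need to compare cured and wild-type cells to learn whether electroporation benefits too.

The methylation advice has not been widely tested. We do not know whether Dcm alone is enough, or whether the marks really work by preventing cutting. A spare cuvette containing the same vector from JM110 would let you check the host effect yourself.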